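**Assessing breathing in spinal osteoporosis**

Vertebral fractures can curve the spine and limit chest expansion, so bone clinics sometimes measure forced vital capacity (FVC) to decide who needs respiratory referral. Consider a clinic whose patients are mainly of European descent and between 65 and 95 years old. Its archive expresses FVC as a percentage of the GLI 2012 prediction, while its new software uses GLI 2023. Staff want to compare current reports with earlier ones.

Predicted volumes come from curves fitted to healthy volunteers, whose ancestry mix varies with age. Giving each group a constant weight leaves that variation in place, so a pooled fit can absorb it as aging. Being newly fitted, it can also exceed all the earlier group curves.

This probably explains why, at average height, GLI 2023 predicts more FVC than even GLI 2012 European beyond about 78 in women and 91 in men. Such patients score lower with unchanged lungs. Before comparing reports, multiply each archived percentage by old prediction / new prediction, using the age and height recorded then.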